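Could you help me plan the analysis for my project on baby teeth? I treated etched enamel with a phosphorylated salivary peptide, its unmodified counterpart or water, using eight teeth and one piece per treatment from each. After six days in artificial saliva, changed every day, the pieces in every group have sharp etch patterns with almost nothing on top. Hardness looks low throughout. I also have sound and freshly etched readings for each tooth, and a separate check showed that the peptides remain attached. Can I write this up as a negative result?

Yes, provided the numbers bear out your impression. Your six days in artificial saliva left the surfaces exposed, which makes the result straightforward to read.

I would hesitate if you had used a highly supersaturated buffer and found a chaotic crust on all the pieces. Mineral that probably precipitates on its own can mask a capable coating, and the remedy is a longer run in a slower medium. You have already used such conditions, and there is no crust. Here is how I would proceed.

1. Review the indentation curves, excluding faulty contacts or indents on cracks by the same rules in all groups. Average the remaining values for each piece.

2. Convert those averages to fractional recovery with (treated − etched)/(sound − etched). Use each tooth's own baselines, since baby teeth vary and adult reference values could mislead you.

3. Within each tooth, subtract the water piece's recovery from that of the phosphorylated-peptide piece. Do the same against the unmodified peptide. This gives eight paired differences for each question.

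4. Plot those differences. If they are reasonably symmetric without extreme outliers, give a 95% interval as the mean ± 2.365 × SD/√8. An interval that includes zero and excludes a worthwhile gain supports your negative conclusion. A wide one means that the estimate is imprecise.

5. Fracture representative pieces and photograph the edges, to document whether any aligned layer continues from the enamel. Show the controls at the same magnification.

6. Describe the saliva's composition, the temperature, the replacement schedule and your attachment check, so that others know exactly what was tested.

If everything agrees, write that the peptide bound to primary enamel but produced no detectable regrowth or hardness recovery within six days in this medium. You do not need to screen other solutions to support that statement.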